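Count the lower well in transwell assays

In long transwell assays with serum in both chambers, human carcinoma cells cross the membrane and drop into the lower well. Staining only the underside misses them. Upper-chamber serum raises the number on the well floor, as does TGF-β1-blocking antibody or latrunculin B in the lower chamber, and each can do so while the underside count stays flat. Reading an unchanged underside count as no effect is therefore unsafe.

Keep the lower plate when you fix and stain the inserts. Remove its medium, fix the floor with 70% ethanol, wash twice with PBS, and count eight random fields at 100×. Report floor and underside results for control and treated wells across three independent experiments. This extra count reveals effects that underside staining misses, although it omits floating cells.

Cells anchor through focal adhesions linked to the cytoskeleton. Disrupting actin fibers, vimentin networks and these adhesions weakens anchoring, so more of the cells that have crossed drop off. Some treatments may also increase crossing, or survival and growth on the floor, so a higher floor count alone does not establish weaker anchoring. Counting the floor finds the missed cells whichever process is responsible.

Drop-off occurs in BFTC909, A549 and PANC-1 cells on 8 μm inserts over roughly one to three days. It is low with serum alone, and serum-free upper medium suppresses it in the first of these lines, so it is no reason to dismiss standard assays with a serum-free top. Shorter assays, Matrigel-coated inserts, other pore sizes and non-cancer cells are untested, so assume neither way.

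If your system differs, look for settled or floating cells in control and treated lower wells under a microscope at the end of your usual assay. Nearly empty wells in both groups support keeping the underside readout; otherwise, count both compartments.

By default, inspect the lower well before discarding it, and count both floor and underside in long assays with serum in both chambers.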